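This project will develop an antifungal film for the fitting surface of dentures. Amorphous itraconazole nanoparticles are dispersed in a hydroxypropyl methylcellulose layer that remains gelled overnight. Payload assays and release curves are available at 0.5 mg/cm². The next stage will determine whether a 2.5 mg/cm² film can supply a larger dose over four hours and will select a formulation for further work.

**Primary outcome.** We will compare cumulative mass released per area at the target loading with a concurrent low-loading control. Full curves will also be reported as percentages. We will neither extrapolate by square-root scaling nor treat the control's released mass as a minimum, because extra amorphous drug may precipitate in a persistent gel and reduce delivery outright.

**Measurements.** Calibration will cover release of only a few percent, using concentration = measured payload × area × fraction released ÷ medium volume. Complete disintegration will be timed in simulated saliva.

**Interpretation.** Lower released mass or an early plateau will prompt assay and X-ray diffraction of spent films. Total dose per volume will be compared with measured solubility to exclude medium saturation.

**Decision rule.** If delivery falls, we will first test a faster-disintegrating matrix, beginning with hydroxypropyl starch at full loading. Plasticizer changes and additives selected at low loading will be deferred because they are unlikely to restore release. Any replacement must pass uniformity and storage crystallinity checks.

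**Limits.** This behavior is not established for itraconazole. Intermediate loadings will show whether and where it begins.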